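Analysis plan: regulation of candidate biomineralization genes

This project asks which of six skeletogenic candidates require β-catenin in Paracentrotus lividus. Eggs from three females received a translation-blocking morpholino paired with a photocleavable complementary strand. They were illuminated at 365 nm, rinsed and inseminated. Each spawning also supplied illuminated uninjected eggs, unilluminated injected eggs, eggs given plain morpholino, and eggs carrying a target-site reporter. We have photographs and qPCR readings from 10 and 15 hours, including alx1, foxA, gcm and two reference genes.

A standard knockdown comparison is appropriate. It would mislead if translation had continued past fertilization, because about 20 minutes of β-catenin production lets dependent skeletogenic genes reach approximately control levels despite later animalization. Here, illumination freed the morpholino before insemination. The initial burst is therefore covered, and no additional release times are needed.

1. We will confirm routine reagent performance. Released morpholino should silence the reporter and match the plain morpholino phenotype. Unilluminated injected embryos should mostly develop normally, although a minority may gastrulate late.

2. We will inspect melt curves, negative controls, primer efficiencies and reference stability, then average technical replicates. Each female's spawning will count as one biological replicate.

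3. For every sample, we will calculate ΔCt as target Ct minus the mean reference Ct. Subtracting the ΔCt of illuminated uninjected siblings of the same age gives ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt). Undetected targets will be reported as bounds set by the detection limit.

4. We will repeat that calculation for unilluminated injected embryos to identify effects of injection or leakage.

5. We will verify that alx1, foxA and gcm fall more than twofold in the released group. A spawning that fails these positive controls will be reported and excluded.

6. We will call a candidate β-catenin dependent when its expression is consistently below half of control, and show each spawning with the mean log₂ fold change and its confidence interval. The two ages will be analyzed separately, and only where controls express the gene.

7. We will describe candidates within twofold of control as showing no detectable requirement at that stage, while allowing that smaller effects could be missed.

The final table will give each gene's effect size and classification. Dependence will not be presented as evidence of direct regulation.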